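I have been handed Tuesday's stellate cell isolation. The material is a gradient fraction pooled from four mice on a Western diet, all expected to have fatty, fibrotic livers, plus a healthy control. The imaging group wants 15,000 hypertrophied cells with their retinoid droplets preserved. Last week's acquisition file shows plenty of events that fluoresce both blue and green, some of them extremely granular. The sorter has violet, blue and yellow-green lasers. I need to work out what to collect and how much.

My instinct is that more scatter means more droplets, but the top of that cloud mostly comes out as opaque cells glowing throughout their cytoplasm. A fluorescence purity check would pass them. What I need most is a side-scatter ceiling, so that I collect the medium band.

First, I will fit the 100 µm nozzle and run at about 25 psi. I will exclude debris on logarithmic forward and side scatter, then remove doublets. If I cannot find the cells, a SYTO16-stained aliquot will locate them.

Second, I will plot logarithmic green fluorescence, excited at 488 nm and collected at about 513/26, against linear side scatter. A logarithmic scatter axis would squeeze the bands together. I will take scatter from the 561 nm laser to avoid any droplet fluorescence excited at 488 nm, although the benefit of that choice is unmeasured. My green floor goes above both the healthy control and the dim population.

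Third, I will test-sort the medium and high bands of the bright cloud. Using phase contrast and green fluorescence, I will score 100–200 cells from each as intact, opaque or non-fluorescent. The intact fraction, f, is the number with fluorescence confined to distinct droplets divided by all cells counted.

Fourth, I will place the ceiling where opaque cells start to dominate, and try lowering it if too many remain. The evidence for this boundary is narrow, and another instrument's channel values will not transfer, so my own counts decide.

Fifth, I will sort at least N/(f × r) events, where N is the intact cells needed and r is my measured recovery. With f near one half, I should budget 30,000–45,000 before handling losses. If f were 0.5 and r were 0.6, I would need 50,000.

Finally, I will recheck the collection and ask the group to image visibly intact cells on Tuesday itself, because the opaque fraction rises in culture.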